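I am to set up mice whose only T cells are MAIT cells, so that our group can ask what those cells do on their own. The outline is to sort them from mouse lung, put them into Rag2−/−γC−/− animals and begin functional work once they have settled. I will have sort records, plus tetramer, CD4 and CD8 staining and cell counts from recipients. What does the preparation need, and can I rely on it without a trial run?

My first instinct is to trust a clean sort, but that won't do. Conventional T cells starting below 1% become nearly a tenth of such a graft in two weeks, and could account for whatever we measure.

I need a short, early course of anti-CD4 and anti-CD8. It sounds as though that would leave me only double-negative MAIT cells. In fact, conventional cells become undetectable, the established graft still has CD4+, CD8+ and double-negative MAIT cells, and eventual MAIT frequency changes little.

I will prime C57BL/6 donors intranasally with 10^6 CFU of the Salmonella vaccine strain BRD509 and collect lungs seven days later. I will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and inject 10^5 intravenously per host. Hosts get 0.1 mg each of GK1.5 (anti-CD4) and 53.762 (anti-CD8) intraperitoneally on day 2, again on day 5 or 6, and nothing afterwards. Experiments start two weeks after transfer.

What can I take on trust? I can rely on the outgrowth, on its removal by this regimen, and on finding all three subsets in the established graft. The doses and days work, though they aren't known to be optimal.

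I can't assume that subset numbers are untouched. MAIT cells dominate with or without treatment, so percentages could conceal a loss. That needs a pilot, with one sort divided between treated and untreated hosts. At two weeks I will confirm that tetramer-negative T cells are gone and compare absolute counts of each subset. If CD4 or CD8 staining is absent, I will exclude masking by leftover antibody first. Our functional readouts also need hosts given antibody without cells.

Remaining contaminants would mean improving the sort or depletion. Reduced subsets would mean trying adjusted dosing or reporting the altered graft. Otherwise I will use the treated mice and analyse all three subsets.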